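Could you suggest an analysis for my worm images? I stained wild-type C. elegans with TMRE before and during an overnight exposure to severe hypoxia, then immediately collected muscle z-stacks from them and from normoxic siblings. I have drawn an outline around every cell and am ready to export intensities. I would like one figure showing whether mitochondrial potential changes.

Plan on two panels, because your outlines probably contain two signals. Besides polarized mitochondria, TMRE stains the protein aggregates that hypoxia induces even in wild-type muscle, and their brightness can disguise lost potential.

For the first panel, subtract background, mask all mitochondria in focused slices, and remove bright puncta with a narrow border, treating both groups identically. Plot each worm's remaining median relative to same-day normoxic siblings. For the second, plot puncta per field. How much exclusion matters is uncertain, so also run the analysis without it and compare.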